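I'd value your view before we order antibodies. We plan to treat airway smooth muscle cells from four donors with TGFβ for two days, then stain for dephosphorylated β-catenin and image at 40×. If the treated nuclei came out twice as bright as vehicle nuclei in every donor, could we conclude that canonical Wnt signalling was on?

Your groups may differ in a background quantity that feeds the measurement. That produces a consistent difference even when the claimed property is equal. Disease genes, for example, can seem unusually connected in protein networks partly because they belong to functional classes whose healthy members are unusually connected too.

For you, that quantity is the cell's total β-catenin. Doubling it could double nuclear staining in every donor, and you would mistake accumulation for signalling.

The antibody won't protect you. In fibroblasts, TGFβ can boost dephosphorylated and nuclear β-catenin along with the rest, without activating Wnt transcription. Published results are mixed, and smooth muscle may differ, so treat this as something to check.

Add a total β-catenin stain and a whole-cell marker. After subtracting secondary-only backgrounds, calculate nuclear over cytoplasmic mean for each cell, and compare with vehicle by donor. In fibroblasts this ratio climbs with APC knockdown but can edge down with TGFβ, so use the knockdown as your positive control. Claim activation only if your ratio rises and AXIN2 or a TOP/FOP reporter agrees.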